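Gene editors readily assume that a green cell is a corrected cell. Yet a fluorescent reporter driven by its own promoter can shine while the corrective gene beside it yields almost nothing, possibly because one promoter suppresses the other.

Neuroscientists can be misled by energy transfer between two labelled vesicle-fusion proteins. It persists at terminals silenced by cleavage of a third, probably because the pair still binds. Both signals establish presence, and overstate a function that needs more.

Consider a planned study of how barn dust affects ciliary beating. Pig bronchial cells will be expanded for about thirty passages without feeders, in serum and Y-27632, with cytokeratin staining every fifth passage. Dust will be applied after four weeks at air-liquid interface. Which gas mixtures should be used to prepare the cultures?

Cytokeratin, like the green reporter or the paired proteins, is visible well before the function of interest, here ciliary beating. Any mixture chosen on that evidence may be overrated. For these cells the overrated choice is known, although the mechanism is not. Expansion in ambient oxygen preserves staining, but the late-passage sheets nearly always detach before the dust would arrive, even if differentiated in low oxygen.

A better marker alone would not save them. Use 2% O₂, 5% CO₂ and balance nitrogen from isolation onward. Change to ambient oxygen for differentiation, with 10 µM Y-27632 in both phases. Before any exposure, confirm sustained resistance and cilia in four-week pilots from each donor, expecting fewer cilia than at early passage.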